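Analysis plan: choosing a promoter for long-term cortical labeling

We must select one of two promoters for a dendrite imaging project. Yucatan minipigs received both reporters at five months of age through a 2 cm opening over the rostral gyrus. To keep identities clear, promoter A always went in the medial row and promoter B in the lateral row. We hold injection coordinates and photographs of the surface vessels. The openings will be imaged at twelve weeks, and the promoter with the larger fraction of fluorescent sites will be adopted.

Promoter B occupies the row that is likely to be under bone by week twelve. A young pig's skull thickens and remodels while the brain tilts relative to it, covering lateral cortex and leaving medial cortex in view. Counting spots through the existing opening would therefore favor A even if the promoters were equal.

1. Locate every site from the vessel photographs, and image the medial row first.
2. For each missing site, trace its vessels to the rim, extend the hole laterally, resecure any cortical cover, and image again.
3. Score sites as fluorescent, exposed but dark, or inaccessible.
4. For each promoter and animal, calculate fluorescent / (fluorescent + exposed but dark). Report inaccessible sites separately, and defer the choice if B remains largely unseen.

Any additional pigs will receive both reporters in the medial half, alternating from front to back and avoiding the sagittal sinus and its veins. Because the evidence for this shift is only qualitative, we will compare each site's distance from the rim at injection and reopening.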